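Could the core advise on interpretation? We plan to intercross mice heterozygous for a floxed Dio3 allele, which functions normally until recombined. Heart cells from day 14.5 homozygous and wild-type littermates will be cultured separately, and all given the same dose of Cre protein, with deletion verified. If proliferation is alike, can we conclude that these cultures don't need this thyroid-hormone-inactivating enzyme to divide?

Cre toxicity is the customary objection, but equal dosing of both genotypes controls for it. Your controls also share a history with the test cells, and damage common to both would go unseen. In ordinary Dio3 knockout intercrosses, wild-type siblings can be delayed or malformed, possibly by altered hormone exposure, masking the phenotype.

That requires Dio3 to be deficient in the parents or litter. Yours works normally until the cells are in separate dishes, so there is no mutant pregnancy to affect the controls.

Go ahead with littermates. Compare cultures within each litter across several litters. If the confidence interval excludes a meaningful difference, conclude that Dio3 is dispensable for proliferation under your culture conditions.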